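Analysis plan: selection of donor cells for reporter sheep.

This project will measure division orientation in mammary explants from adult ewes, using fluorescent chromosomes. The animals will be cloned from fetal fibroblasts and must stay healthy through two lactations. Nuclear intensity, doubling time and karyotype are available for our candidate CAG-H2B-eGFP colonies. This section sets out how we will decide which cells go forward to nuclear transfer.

Usually the brightest healthy colony is chosen, but culture cannot reveal delayed toxicity. In pigs, CAG-H2B-eGFP can be followed by severe neurodegeneration at three to five months, probably from overexpression. We will therefore derive new colonies with promoterless IRES-H2B-eGFP in the ACTB 3′ untranslated region, requiring two correct junctions, one wild-type allele and uniform nuclear signal. About half the CAG brightness will be acceptable. This design supports healthy breeding pigs, but applying it to sheep is an extrapolation, so we will verify imaging quality and follow gait into adulthood before enlarging the flock.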